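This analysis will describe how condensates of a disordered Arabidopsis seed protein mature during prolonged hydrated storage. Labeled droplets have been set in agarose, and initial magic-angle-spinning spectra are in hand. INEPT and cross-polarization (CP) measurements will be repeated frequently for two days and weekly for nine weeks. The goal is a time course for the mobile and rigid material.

The customary first choice, mirrored decay and growth curves, will not be imposed. Solid can emerge within hours, yet INEPT may later intensify and sharpen, even after CP levels off, probably through faster tumbling of the remaining liquid protein. We will fit each signal independently, permitting INEPT to rise. Relative mobile population will be estimated as area / exp(−tH/T2H − tC/T2C), using total proton and carbon transfer delays (t) and each session's transverse relaxation times (T2). Because findings vary among laboratories, we will test whether any rise exceeds roughly 10% session uncertainty.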